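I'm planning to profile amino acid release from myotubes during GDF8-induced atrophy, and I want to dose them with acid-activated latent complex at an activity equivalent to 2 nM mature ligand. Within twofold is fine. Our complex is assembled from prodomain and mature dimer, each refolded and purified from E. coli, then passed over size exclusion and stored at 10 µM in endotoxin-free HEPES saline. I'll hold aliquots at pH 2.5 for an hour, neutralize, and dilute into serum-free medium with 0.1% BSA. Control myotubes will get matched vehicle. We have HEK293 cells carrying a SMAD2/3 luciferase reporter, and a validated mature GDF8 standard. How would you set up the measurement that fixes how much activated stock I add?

You have a validated standard and only need twofold accuracy, so the straightforward measurement is to titrate activated complex beside mature GDF8 on the reporter cells and use the ratio of their EC50s.

If a clean titration still left the myotubes wrongly dosed, what would have happened? Misfolded protein and incomplete activation would already be reflected in the measured potency. Differences in receptor sensitivity should largely cancel, since both preparations supply the same ligand. BSA should limit adsorption, and the acid and salt are heavily diluted and matched in your vehicle.

The more plausible failure is that the stock changed between calibration and use. Acid releases inhibition, but it leaves the prodomain in the tube. You made this complex by mixing separate components, so they can evidently find each other and bind. After neutralization near 10 µM, rebinding could be fast, and activity could depend on how long the tube waited. Whether that fully restores latency is uncertain, but the risk is large enough to design around. Dilution should slow rebinding greatly, so you want to calibrate a timed procedure that you repeat with a fresh aliquot for every dose.

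I would acidify for the hour, neutralize and immediately dilute to a nominal 100 nM in your BSA medium. Make threefold dilutions straight away and add them in triplicate to reporter cells within five minutes, beside the mature standard in matched medium and vehicle. Read at about six hours, fit parallel curves, and multiply 2 nM by the complex's EC50 divided by the standard's, counting both as dimers. Dose the myotubes at that concentration with identical timing. As the one check, hold working-strength complex and standard at 37 °C for your interval between medium changes, then titrate both to confirm that their relative potency stays within twofold. I am fairly confident about the starting dose, and less sure how long it will hold.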